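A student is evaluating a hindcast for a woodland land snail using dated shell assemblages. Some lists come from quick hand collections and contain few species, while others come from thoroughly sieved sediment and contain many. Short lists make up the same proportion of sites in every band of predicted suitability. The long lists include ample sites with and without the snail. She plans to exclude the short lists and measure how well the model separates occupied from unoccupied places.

Question 1. When can excluding species-poor sites make discrimination look worse?

Answer. It can do so when the richer sites, including those lacking the target, are concentrated in predicted-suitable areas. Exclusion then takes away many easy true negatives, so specificity and AUC can decline even as sensitivity rises.

Question 2. Does that give her a reason to change her plan?

Answer. It does not. Short lists are equally common at every level of suitability, so removing them leaves the spread of predictions unchanged. Quick hand collections readily overlook snails, and dropping them removes doubtful absences. She should go ahead. Cleaner absences may improve specificity, although a gain is not guaranteed.

Question 3. How should she calculate the scores?

Answer. She should set the threshold with modern occurrences and assign each retained assemblage to all time slices overlapping its date range. She then counts true positives (a), false positives (b), false negatives (c) and true negatives (d). Sensitivity is a/(a+c), specificity is d/(b+d), and adding them and subtracting one gives the true skill statistic. Her report should also give AUC, site counts and prevalence.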